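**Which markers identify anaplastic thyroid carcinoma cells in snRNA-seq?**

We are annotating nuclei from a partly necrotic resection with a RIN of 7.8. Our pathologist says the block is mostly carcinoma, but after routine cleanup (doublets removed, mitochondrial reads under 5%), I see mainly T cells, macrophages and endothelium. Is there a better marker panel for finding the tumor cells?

**Best answer:** Search your rejected nuclei first. Dying tumor regions can yield high mitochondrial percentages despite sound RNA, so your filter may have eliminated most of the carcinoma. Refilter at about 50% (100 × mitochondrial UMIs / total UMIs), recluster, and inspect the high-mitochondrial group for lineage markers and inferred copy-number changes. That threshold is only lightly validated, so stain an adjacent section for cleaved caspase-3 to check that death preceded isolation. Keep identifiable populations the tissue supports, remove low-complexity clusters lacking any lineage, and compare your annotations under both filters.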